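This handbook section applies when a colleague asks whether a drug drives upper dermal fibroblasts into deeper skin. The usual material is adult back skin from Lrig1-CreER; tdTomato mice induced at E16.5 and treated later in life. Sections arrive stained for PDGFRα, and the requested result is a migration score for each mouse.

1. Establish induction efficiency in a pilot litter, because sparse labelling marks mainly arrector pili and dermal papilla.
2. Expect deep label without any drug. Efficient induction also marks abundant sheath cells, reticular fibroblasts and occasional Sca1+ cells in the fat, so depth alone cannot demonstrate migration.
3. Divide labelled PDGFRα+ cells by all PDGFRα+ cells per compartment and mouse. Separate the sheath, which would inflate reticular counts.
4. Report the difference from identically induced, vehicle-treated mice, because the baseline is poorly quantified and must be measured.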